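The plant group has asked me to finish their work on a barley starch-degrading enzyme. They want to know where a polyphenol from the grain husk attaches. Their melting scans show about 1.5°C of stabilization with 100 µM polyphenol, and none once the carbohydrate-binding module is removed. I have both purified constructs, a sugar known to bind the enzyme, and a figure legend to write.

A quick legend saying "the module contains the polyphenol site" would confuse needing a domain with binding it specifically. These modules often expose aromatic residues, and a detergent clinging weakly there might give the same small shift.

My first job is therefore to put 100 µM CHAPS beside the polyphenol on both constructs, along with vehicle and the sugar. I will match solvents, replicate everything, and compare shifts from vehicle. I cannot borrow an expected value, since results from other labs are mixed and one detergent can stabilize one enzyme while destabilizing another. I need to see which way ours moves, and how far.

Whatever CHAPS does, I still need saturation by another technique. I will titrate by surface plasmon resonance, using the sugar as a positive control, and check stoichiometry by calorimetry. A plateau with sensible stoichiometry that depends on the module would support the assignment. With detergent-like shifts and no plateau, I will write that the interaction depends on the module, without evidence of a specific site at these concentrations.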